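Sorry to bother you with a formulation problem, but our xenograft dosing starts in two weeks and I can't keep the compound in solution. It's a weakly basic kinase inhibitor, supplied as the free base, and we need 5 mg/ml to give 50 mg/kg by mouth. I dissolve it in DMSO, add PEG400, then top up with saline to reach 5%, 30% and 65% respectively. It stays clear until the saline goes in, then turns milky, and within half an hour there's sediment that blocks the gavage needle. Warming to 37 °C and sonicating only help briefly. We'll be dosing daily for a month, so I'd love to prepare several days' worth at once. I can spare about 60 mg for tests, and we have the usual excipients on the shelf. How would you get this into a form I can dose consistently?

I'd switch to a suspension, since your free base crashes out when saline dilutes the cosolvents. Use 0.5% methylcellulose with 0.2% Tween 80. Grind 10 mg to a smooth paste with a few drops of vehicle, then gradually dilute to 2 ml and sonicate. Check that it passes your needle, and stir throughout dosing.

If it clumps, try another 10 mg in 20% hydroxypropyl beta cyclodextrin, adding about one equivalent of HCl and aiming for pH 3 to 4. Use water, because saline can reduce the salt's solubility.

Refrigerate both for a week, protected from light, and check resuspension and concentration by HPLC before batching. Until then, prepare daily from preweighed aliquots. Run a small exposure pilot too, as the formulation can change absorption.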